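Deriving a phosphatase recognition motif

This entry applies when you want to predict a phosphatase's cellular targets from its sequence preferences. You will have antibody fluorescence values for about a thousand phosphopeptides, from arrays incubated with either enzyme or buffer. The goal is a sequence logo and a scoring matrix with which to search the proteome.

The usual shortcut is to align every faded peptide, but fading measures antibody binding, so the motif may describe peptides the enzyme never touched.

1. Run duplicate buffer, enzyme and concentration-matched catalytic mutant slides, since limited evidence suggests that inactive protein may also give hits.
2. Score every comparison, including buffer against buffer, as 1 − (treated signal / buffer signal), with one cutoff so that they are comparable.
3. Assay reproducible, enzyme-only candidates in solution by HPLC, because only measured product establishes a substrate.
4. Build the motif from the peptides that form product.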